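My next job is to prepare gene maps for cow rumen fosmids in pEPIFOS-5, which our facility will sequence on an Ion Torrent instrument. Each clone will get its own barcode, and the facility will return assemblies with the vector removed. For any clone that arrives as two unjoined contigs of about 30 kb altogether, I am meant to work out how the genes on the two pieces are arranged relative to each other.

The vector will be gone before I see these assemblies, and its position is exactly what I need. Such rumen clones can contain two separate inserts and two full backbones in one circle, despite a normal total insert length. Ion Torrent reads cannot span a backbone, and a shared barcode does not prove a shared source organism. I will request long reads, assemble each circle with its vector, and look for reads crossing a whole backbone between contigs. I will draw a joint map only where the contigs connect without vector.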